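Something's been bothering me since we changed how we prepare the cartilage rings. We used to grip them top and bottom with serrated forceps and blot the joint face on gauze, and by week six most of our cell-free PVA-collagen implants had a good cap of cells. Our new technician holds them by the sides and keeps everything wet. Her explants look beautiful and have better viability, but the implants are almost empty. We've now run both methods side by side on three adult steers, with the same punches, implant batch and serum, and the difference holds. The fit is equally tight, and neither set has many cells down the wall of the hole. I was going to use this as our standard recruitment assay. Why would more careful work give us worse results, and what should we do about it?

Your old handling was probably freeing cells by damaging the cartilage. A cap with bare walls suggests cells arriving across the joint surface, for three possible reasons:

1. Most likely, gripping and blotting hastened surface erosion in culture, letting chondrocytes escape the loosened matrix.
2. Killing superficial cells can release injury signals that mobilize surviving progenitors.
3. Blotting may also have removed lubricin, making the surface easier to crawl over.

The erosion link doesn't hold everywhere, so check it. Compare gentle handling, forceps only, blotting only and both. Score erosion and implant cells in the same vertical sections at day zero and week six. Image the surface with live/dead stain on days 1 and 10, and immunostain for lubricin. Caps that track erosion suggest release, outgrowth around dead patches supports injury, and outgrowth after blotting without erosion or extra death points to lubricin.

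Keep your technician's method and score erosion routinely, or protective treatments may look like poor recruiters. If you need more cells, add a defined injury, such as fixed-depth scores beside the hole or standardized blotting. Include uninjured controls, and count cap and interior cells separately, since a cap doesn't demonstrate attraction or invasion.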